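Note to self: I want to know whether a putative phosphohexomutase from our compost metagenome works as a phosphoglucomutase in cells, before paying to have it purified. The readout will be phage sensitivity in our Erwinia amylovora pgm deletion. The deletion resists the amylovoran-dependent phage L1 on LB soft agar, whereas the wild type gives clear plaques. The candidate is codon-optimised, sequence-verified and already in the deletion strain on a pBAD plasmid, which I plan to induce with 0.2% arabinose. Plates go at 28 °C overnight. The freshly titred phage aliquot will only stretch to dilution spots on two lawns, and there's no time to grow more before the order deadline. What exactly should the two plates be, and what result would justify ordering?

The logic runs from enzyme to phage. Phosphoglucomutase supplies glucose 1-phosphate, which feeds the sugar nucleotides needed for amylovoran, and L1 needs amylovoran to infect. One lawn must carry the induced candidate, so the real choice is what goes on the other.

Wild type would show that the phage works, but your fresh titre already supports that, and plaques on the candidate would confirm it. Leaving out arabinose seems attractive, but that changes both expression and the sugar available to the cells. Also, slight leakage from pBAD might supply enough enzyme to restore sensitivity, blurring a real success.

The known resistance was seen on plain LB, whereas your test lawn adds arabinose, a plasmid and its antibiotic. Could arabinose restore the capsule by itself? If metabolised, it should enter through the pentose phosphate pathway and reach glucose 6-phosphate, still on the wrong side of the block. A bypass is therefore unlikely, although extra sugar might increase any residual capsule production through another mutase. An empty-vector lawn with arabinose covers that possibility and the plasmid's effects together.

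Concentrated phage can also clear a spot without multiplying, but your dilutions will distinguish that from infection. Poor folding at 28 °C could hide a real enzyme, which weakens a negative result without undermining a positive one.

Make one plate the deletion carrying the candidate and the other the deletion carrying empty pBAD. Give both the same antibiotic and 0.2% arabinose, in the preculture and both agar layers, and spot the same tenfold phage series on lawns of equal density. Order if the candidate gives individual plaques at dilutions near those expected from the wild-type titre, within about a hundredfold, while the empty vector stays resistant. Clearing only at the strongest spot, or similar plaquing on both lawns, would not justify paying. I would be fairly confident that such a positive reflects phosphoglucomutase activity in cells, though it would not show that this is the enzyme's preferred reaction.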